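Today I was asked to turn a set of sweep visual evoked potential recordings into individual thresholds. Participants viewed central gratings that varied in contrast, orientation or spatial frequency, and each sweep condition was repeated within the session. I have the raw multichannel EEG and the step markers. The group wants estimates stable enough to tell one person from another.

My first instinct is a whole-head reference, to preserve amplitude. But these thresholds depend on how far the response stands above noise, and that reference preserves the shared posterior noise too.

So I'll mend bad channels and inspect an average-referenced map. If the response is concentrated at Oz, I'll subtract (Oz + O1 + O2 + POz + Iz)/5 from everything. That approximates a Laplacian, and the background it removes can more than repay the lost signal.

Then I'll average trials in time, compute each step's spectrum, and express the response as a z-score against surrounding bins. For each person and condition, I'll keep the one electrode scoring highest over the easier half. Going from strong to weak, my threshold is the last nonsignificant step with z above 2.33 in at least three of the previous four.

I'm hoping for steadier contrast and orientation estimates, but have no grounds to promise that for spatial frequency. Support is thin enough that I'll run both references and bootstrap participants for an interval on the difference in ICC(3,1).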